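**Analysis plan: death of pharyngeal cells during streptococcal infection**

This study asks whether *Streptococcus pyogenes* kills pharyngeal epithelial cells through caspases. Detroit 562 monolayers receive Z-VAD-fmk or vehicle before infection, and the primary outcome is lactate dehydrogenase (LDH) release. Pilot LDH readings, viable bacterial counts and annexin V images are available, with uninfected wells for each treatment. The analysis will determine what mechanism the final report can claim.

A conventional analysis would credit caspases if the drug reduced lysis without reducing bacterial numbers. That fails when the drug blocks a bacterial enzyme needed for killing but dispensable for growth. Z-VAD-fmk inhibits staphopain A of *Staphylococcus aureus*, which promotes apoptosis-like epithelial death and is unnecessary for early replication. That inhibition is established only for purified enzyme, and we will test whether anything similar applies to our organism.

**Candidate targets.** We will list secreted enzymes of the inhibitor's target class. *S. pyogenes* makes the cysteine protease SpeB, whose expression we will confirm in our strain.

**Cross-inhibition.** Purified SpeB will be assayed with a fluorogenic substrate over drug concentrations spanning the culture dose. Controls will comprise vehicle, substrate without enzyme, and E-64. Inhibition would make a bacterial target plausible without showing its importance in cells.

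**Principal comparison.** Existing wild-type, SpeB-deficient and complemented strains will each be tested with drug and vehicle. Protease added to the medium will not replace infection, since its location may matter. After subtraction of treatment-matched uninfected values, we will calculate:

Protection = 1 − (drug LDH / vehicle LDH)

Protection retained with the mutant will indicate a target other than SpeB, which could include host cathepsins or calpains. Protection lost with the mutant and restored by complementation will be considered compatible with either SpeB inhibition or caspases acting downstream.

**Timing.** Removing a protease may merely postpone death. Sampling will continue until vehicle-treated mutant infections rise clearly above background, and protection will not be calculated for them before then.

**Independent evidence.** We will infect caspase-knockout cells and record whether caspase activation precedes membrane failure in parental cells. Neither annexin V staining nor late activation will count as proof of causation.

**Reporting.** A claim of caspase dependence will require support from the knockouts. Otherwise, we will state the percentage reduction and sampling time, and specify whether SpeB inhibition was detected, undetected or untested.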